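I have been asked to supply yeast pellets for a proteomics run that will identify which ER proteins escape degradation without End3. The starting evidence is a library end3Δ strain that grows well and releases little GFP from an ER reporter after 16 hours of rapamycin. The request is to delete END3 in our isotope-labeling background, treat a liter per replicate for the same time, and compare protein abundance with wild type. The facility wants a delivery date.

Ordinarily I would make the knockout and scale straight up, but that would probably give the facility a proteome of dying cells. An end3 null should be sick and temperature sensitive. The library copy's good growth suggests that passaging selected a suppressor, which my remake will lack. I should expect extensive death by 16 hours, and a liter will have the same dead fraction as a tube. Any list of supposedly spared proteins would be confounded.

I will hold off on the date and work in this order.

First, I will spot the library strain, fresh knockouts and their parents at 25 and 37 °C. If only the fresh knockouts fail when warm, I will treat the library copy as probably suppressed, although growth alone cannot prove it.

Second, I will count dead cells early and late in rapamycin. The evidence for killing is qualitative, so I need my own numbers. Good survival would let the original design stand.

Third, I will start degron tagging of End3 and its partner Pan1 without waiting for those counts. Cells will get 250 µM auxin for 90 minutes before 200 ng/mL rapamycin, and I will verify depletion by blot. I need vehicle controls and auxin-treated cells lacking the degrons.

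Fourth, I will shorten the experiment, because depleted cells may also die overnight. I will score the percentage of Atg11 puncta colocalizing with Atg40 at zero and three hours, looking for blunting of the normal, roughly threefold rise.

That tests an early step, but ER turnover is too slow for me to count on useful abundance changes by then. For the 16-hour proteomics I will propose myo5Δ, a milder mutant in the pathway. Before scaling up, I will confirm its defect as free GFP over free plus fused GFP, relative to wild type, and check bulk autophagy with Pho8Δ60. The resulting list will describe Myo5 loss, and I must label it that way.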